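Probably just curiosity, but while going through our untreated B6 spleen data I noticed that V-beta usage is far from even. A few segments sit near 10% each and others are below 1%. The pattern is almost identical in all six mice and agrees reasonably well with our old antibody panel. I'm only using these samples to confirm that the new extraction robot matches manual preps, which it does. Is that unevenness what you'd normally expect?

Yes, that's normal. V-beta usage in B6 mice is reproducibly uneven, and a range from below 1% to around 10% is what you'd expect. It mainly reflects two things:

- Segments recombine at different rates because their recombination signals and chromatin accessibility differ.
- Thymic selection, through MHC and endogenous superantigens, then favors some segments and trims others.

Both are genetically determined, which is why inbred mice look almost identical. Library preparation can add some bias, but agreement with your antibody panel suggests the pattern is mostly biological. If you compare individual segments, remember that antibody and IMGT names differ, so V-beta 8.2 is TRBV13-2, for example.

Nothing here needs following up, and since the robot matches your manual preps, you can go ahead and use it.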